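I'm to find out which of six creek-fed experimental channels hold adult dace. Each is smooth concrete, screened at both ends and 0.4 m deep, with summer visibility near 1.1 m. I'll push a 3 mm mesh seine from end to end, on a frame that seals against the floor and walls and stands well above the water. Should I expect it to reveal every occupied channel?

Fish passing through the mesh would be the first worry, but adult dace are far too large. This does resemble the awkward business of netting quick animals that I could watch instead. In natural streams, snorkeling often finds dace that a small seine misses, even at this visibility, probably because they swim around it.

Evasion needs somewhere to go, however. My frame fills the cross-section, the ends are closed, and there are no stones to hide under. A fleeing fish can only move towards the far screen.

I expect to detect dace wherever they're present. I'll sweep each channel steadily, lift the net against the end screen and record the catch.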